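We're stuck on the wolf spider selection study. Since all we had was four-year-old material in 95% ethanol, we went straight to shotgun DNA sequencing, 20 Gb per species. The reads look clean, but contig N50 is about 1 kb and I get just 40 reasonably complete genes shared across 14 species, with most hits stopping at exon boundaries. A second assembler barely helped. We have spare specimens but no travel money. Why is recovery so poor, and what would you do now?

Recovery is poor mainly because coverage is too low for the genome. Wolf spider genomes run to a few gigabases, so 20 Gb gives roughly 5 to 10-fold coverage of repetitive, heterozygous DNA. Long introns then leave the exons on separate contigs, which no assembler will fix.

I'd try RNA-seq on the spare specimens. RNA can survive for years in 95% ethanol, even at room temperature, probably because dehydration slows its breakdown. Spliced transcripts bypass the introns, so a few thousand shared genes is realistic.

Extract quality varies, so pilot three or four spiders, keeping others as vouchers. Blot each dry, grind it whole over liquid nitrogen and extract with 900 µl TRIzol and 8 µl glycogen, scaling up for large animals, then treat with DNase. Judge fragment size rather than RIN. Use the best extracts for low-input cDNA amplification and Nextera XT libraries. If fragments are short but at least 30% exceeds 200 nucleotides, make random-primed libraries with spider-compatible rRNA depletion, since poly(A) selection of degraded RNA loses the 5′ ends. Sequence about 40 million read pairs, assemble with Trinity, and remove prey and microbial transcripts. Check complete and fragmented BUSCOs separately before doing all 14 species.

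Meanwhile, align proteins from a published Pardosa genome to your contigs with miniprot and stitch the exons together, or map your reads to its exons. Mask low-depth sites and drop suspected paralogues, since both can mimic positive selection. Partial genes are still usable in codon models.

If the RNA repeatedly fails, use exon capture on your existing libraries, with baits designed from public lycosid transcriptomes. For just a few candidate genes, exon PCR is cheaper. Move the spares to the freezer now.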